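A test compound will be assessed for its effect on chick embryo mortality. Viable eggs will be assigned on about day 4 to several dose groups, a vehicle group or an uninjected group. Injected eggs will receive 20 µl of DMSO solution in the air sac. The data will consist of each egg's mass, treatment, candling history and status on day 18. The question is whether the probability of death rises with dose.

**Handling requirement.** Every injected egg will be sealed and placed horizontally at once, before the operator makes notes or starts another, and will remain horizontal during incubation. Batch sealing and upright soaking are prohibited. Even brief standing has been linked to extra deaths, probably because the embryo lies immediately under the solvent. Vehicle controls cannot correct for this when waits differ, and equal waits would still put all injected embryos at risk.

**Quality check.** That link rests on informal laboratory observation, so a pilot with vehicle and uninjected eggs will verify our technique. Vehicle mortality far above roughly 10% will trigger a review of upright time and membrane injury, and then of volume.

**Primary analysis.** Allocation and incubator position will be random, with treatments interleaved. Death by day 18 will be modelled against dose by logistic regression, with vehicle as zero dose. Handling delays will be tabulated by group.

**Negative findings.** We will conclude that there is no detectable effect only after confirming the compound in plasma or tissue at each dose.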